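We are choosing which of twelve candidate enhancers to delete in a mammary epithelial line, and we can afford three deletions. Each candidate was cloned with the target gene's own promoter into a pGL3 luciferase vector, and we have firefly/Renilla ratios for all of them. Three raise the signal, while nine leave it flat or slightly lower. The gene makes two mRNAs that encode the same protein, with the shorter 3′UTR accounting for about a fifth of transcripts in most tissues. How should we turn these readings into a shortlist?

Luciferase activity depends on both how often transcription starts and how often the transcript is cleaved and polyadenylated. Write it as L = kTp, where T is transcription rate, p is the fraction processed, and k covers stability, translation and detection.

The vector's SV40 late polyadenylation site processes nearly everything, so p ≈ 1. Using subscripts 0 and 1 for absence and presence of the enhancer, your readings are A = kT₀ and B = kT₁. Thus B/A estimates only the transcriptional effect. Any of the nine apparent failures could improve cleavage, and the scarcity of your short isoform suggests a weak proximal site with room to improve.

To expose p, replace the SV40 site completely with about 100 base pairs around that proximal site, located by annotation or 3′ end sequencing. Retain its upstream and downstream processing elements and the native promoter. A whole 3′UTR would alter stability, and hence k. The new constructs give C = kT₀p₀ and D = kT₁p₁.

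Transfect all four in equimolar amounts and normalize. Then C/A = p₀ and D/B = p₁, so:

**Processing effect = p₁/p₀ = (D/B)/(C/A).**

Because a fall in B alone inflates this ratio, also calculate the net output change, D/C.

The cancellation assumes constant k, so check stability with actinomycin D and start sites with 5′ RACE. To confirm cleavage, transfect linearized plasmids, treat the RNA with DNase, and reverse transcribe with random primers. The qPCR signal downstream of the site divided by that within luciferase should fall with the enhancer.

Shortlist using D/C alongside both component effects. Evidence for processing enhancers is narrow, so your original three may still win. After deletion, measure isoforms and total mRNA, both at rest and with the enhancer's transcription factors activated, since isoforms can shift with little change in total mRNA or protein.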